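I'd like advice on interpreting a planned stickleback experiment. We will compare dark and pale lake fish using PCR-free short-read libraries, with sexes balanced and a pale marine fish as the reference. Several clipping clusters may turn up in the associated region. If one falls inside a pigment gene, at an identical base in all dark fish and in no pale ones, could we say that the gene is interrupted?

That claim would rest on where partly matched reads land in a genome from a different population. Reads from unrepresented DNA can borrow an address from any short repeat they share with the reference. The edge of the repeat fixes the clipping position, and possession of the extra DNA determines who shows it.

Your dark fish might therefore carry a segment elsewhere in the region whose reads are drawn to a repeat in the pigment gene. You would be calling a healthy gene broken. The evidence for this error comes from a single cattle locus, so I cannot give you odds for fish.

An identical clip in every dark fish does not establish a break in the gene. Span that site and each of the others with long-range PCR and long reads, comparing homozygotes of both types. If dark fish match the reference there, the site is probably intact. Insert whatever allele you recover at the position given by its flanks, and realign everyone. If the gene's cluster was borrowed from that allele, it should disappear along with the rest.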